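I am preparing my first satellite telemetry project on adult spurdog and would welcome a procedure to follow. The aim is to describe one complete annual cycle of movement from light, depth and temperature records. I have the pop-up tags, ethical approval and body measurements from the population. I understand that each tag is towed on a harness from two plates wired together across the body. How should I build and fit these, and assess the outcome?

One decision outweighs the others: the forward wire should go through the cartilage at the base of the first dorsal spine. It is tempting to steer clear of the spine and use the muscle towards the fin's rear. That layer is thin, however, and the wires can inch through it, presumably under drag, until the whole rig detaches some six to seven months later.

1. Rehearse on a carcass as large as your animals. The correct depth has not been defined, so cut it open to identify the cartilage and its distance from the vertebral column.
2. Prepare plastic plates measuring roughly 45 × 10 × 2 mm, backed with 3 mm silicone. Use 0.8 mm stainless steel for the wires and 1 mm braided nylon for the harness.
3. Find the spine on the leading edge of the first dorsal fin. Lay the plates on opposite flanks beneath the fin, aligning their forward holes with its base.
4. Insert a hollow needle right across, through the cartilage where the spine originates. You should meet more resistance than muscle gives. Avoid both the hard spine and the column underneath.
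5. Insert the other needle parallel to it, one hole spacing aft, through the muscle below the fin.
6. Pull the wires through and make the plates fast.
7. Tie a loop that lets the tag stream free of the fin while staying short enough to limit tangling.
8. Assign a cause to every record that ends prematurely. Capture, sensor failure and constant-depth release, a possible sign of death, should be counted apart from shedding. Recover tags when you can, as one that floats up early with harness and plates implicates the tissue. Look for wire migration on any shark caught again.

Judge retention over the whole year, because holding for six months does not show that a mount will last twelve. This advice rests on limited experience in pregnant females, with effects of size and site not ruled out. Smaller sharks and longer deployments remain untried.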